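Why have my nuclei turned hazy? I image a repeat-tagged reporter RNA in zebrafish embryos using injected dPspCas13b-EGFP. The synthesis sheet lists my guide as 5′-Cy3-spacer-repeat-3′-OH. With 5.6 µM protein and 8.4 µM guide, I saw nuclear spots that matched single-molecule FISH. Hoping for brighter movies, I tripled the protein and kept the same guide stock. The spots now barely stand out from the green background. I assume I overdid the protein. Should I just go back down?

Spots appear when many fluorescent proteins gather on repeated RNA sites and outshine the unbound protein around them. Once those sites are occupied, additional protein mostly contributes haze.

Poor labeling with a dyed guide can also come from chemistry on the direct repeat, which Cas13 has to recognize. For PspCas13b, that concern arises with a 3′ dye. Your Cy3 is on the 5′ spacer end, your repeat is native, and this very stock has already produced verified spots. There is no reason to redesign it.

So yes, lower the protein. Preassemble 5.6 µM dPspCas13b with 8.4 µM guide again, and inject about 1 nL at the one-cell stage, with reporter plasmid at 50 ng/µL. If you want to optimize further, try a somewhat lower protein dose in siblings, keeping the stage and microscope settings fixed. Include a non-targeting guide. Score nuclear puncta in the EGFP channel, ignoring the larger nucleolar aggregates, and choose the dose by how far spots rise above background noise, since raw brightness rewards excess protein.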